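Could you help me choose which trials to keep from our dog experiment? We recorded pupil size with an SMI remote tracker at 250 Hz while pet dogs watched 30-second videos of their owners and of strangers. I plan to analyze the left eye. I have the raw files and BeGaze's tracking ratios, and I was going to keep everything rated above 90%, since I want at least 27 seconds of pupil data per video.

That cutoff cannot guarantee 27 seconds. SMI's ratio does not penalize samples labeled as blinks, and those blinks apparently have no maximum length, so a dog turning away could pass as blinking.

Export the left eye's samples and event labels. Before interpolating, count samples with a positive diameter and no blink label, divide by 250, and compare the answer with your 27 seconds. Also exclude trials containing a blink over 5,000 ms. That lenient limit rests on limited human evidence, so plot your dogs' blink durations and adjust it.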